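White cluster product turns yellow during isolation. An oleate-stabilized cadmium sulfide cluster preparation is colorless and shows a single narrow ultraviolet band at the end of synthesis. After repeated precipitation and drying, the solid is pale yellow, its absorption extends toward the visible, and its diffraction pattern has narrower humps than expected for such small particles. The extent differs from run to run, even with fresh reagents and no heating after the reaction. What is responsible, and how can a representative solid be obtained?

Most likely, some clusters are fusing or ripening into larger CdS nanocrystals during workup, which explains both the visible absorption and the sharper diffraction. Oleate-capped clusters are prone to this, probably because repeated precipitation strips protective cadmium oleate, especially with alcohols, and drying pushes the exposed cores together. No heat is needed, and small differences in washing and moisture change the extent.

Leftover precursors may also keep reacting, so separate the clusters promptly. Alcohol or water can isomerize some CdS clusters too, but that gives a discrete ultraviolet shift rather than a yellow color.

To find the damaging step, compare spectra of the crude product, each redissolved pellet and the dried solid, normalized to the cluster peak. A tail that grows with each wash points to ligand loss, while one appearing only at the end implicates drying.

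For the next batch, make the cadmium precursor with phenylacetic acid, adjusting for its solubility and reactivity. These clusters tend to survive purification better, though not in every lab, so check an aliquot first.

If you keep oleate, precipitate just once or twice from toluene with the minimum of dry ethyl acetate or acetone. Spin for about five minutes, redissolve immediately, and add a little cadmium oleate if the tail starts growing. Avoid free oleic acid, which can etch.

Dry briefly under nitrogen, store dark and sealed, and measure promptly. Even in powder, cooling can favor the 311 nm isomer and warming the 322 nm one.

Accept the solid only if it is white and redissolves completely to give the original spectrum. If drying always changes it, measure a wet paste or concentrated solution against a matching blank.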